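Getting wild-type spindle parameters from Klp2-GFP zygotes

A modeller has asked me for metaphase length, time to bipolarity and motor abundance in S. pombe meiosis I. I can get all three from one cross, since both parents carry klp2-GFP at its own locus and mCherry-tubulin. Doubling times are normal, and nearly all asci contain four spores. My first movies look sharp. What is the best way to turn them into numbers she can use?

Add a cross with untagged Klp2 before you send her anything. A tagged motor can act as a weak allele in meiosis I even when growth is normal, and spore counts barely register this because abnormal spindles often get through. With Klp2-GFP, be prepared for an overlong metaphase spindle and occasional late bipolarity, which are two of the three things she wants. Mitotic dynamics can shift too.

Start by listing the visible defects of klp2 loss, and make a scoring sheet that includes them and delayed bipolarity. Fill it in from the images as well as the traces.

Next, image both genotypes, with the same tubulin marker, in three settings: mitosis on rich medium, mitosis on mating medium, and meiosis I. Unmated cells dividing on the mating pad provide the second, which tells you whether a difference follows the medium or the kind of division. Run for three to four hours at a stack a minute, and track each spindle until it breaks down.

Cut the length curves into assembly, metaphase plateau and anaphase elongation. For each segment, compare duration, length, velocity and defect frequency with the untagged value from the same setting. Around 20 cells per group reveal big shifts. Occasional delays need more, since finding none among n cells only puts their rate below about 3/n.

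Measure abundance only in a segment where the genotypes agree. Draw a line along the sum-projected spindle, subtract background in each channel, and divide integrated GFP by integrated mCherry to allow for tubulin content. If no segment agrees, try a different tag.

Finally, give her lengths and timings from the untagged cross, and label the abundance as a fusion measurement that may depart from the native level. Only a few constructs have been examined this way, so let your own comparison decide how affected yours is.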